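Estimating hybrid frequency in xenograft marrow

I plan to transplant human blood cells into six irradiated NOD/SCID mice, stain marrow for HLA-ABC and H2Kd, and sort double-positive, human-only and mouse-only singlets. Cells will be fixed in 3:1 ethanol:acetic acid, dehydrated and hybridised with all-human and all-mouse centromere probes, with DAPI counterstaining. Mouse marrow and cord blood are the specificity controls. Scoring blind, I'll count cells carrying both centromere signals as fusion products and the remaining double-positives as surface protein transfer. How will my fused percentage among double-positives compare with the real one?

Centromere probes bind satellite DNA, which is present in thousands of copies and differs enough between human and mouse to give bright, species-specific signals. Ethanol and acetic acid fixation preserves that DNA and leaves the nuclei accessible to probe. A fused cell contains chromosomes from both species, whether in one nucleus or two, whereas a cell that has only picked up membrane proteins contains chromosomes from one. The assay therefore reads the feature that separates your two explanations.

The main thing to weigh is that human-mouse hybrids tend to shed human chromosomes as they divide, which could make a real fusion product look purely mouse. That would be a serious weakness with a probe for a single chromosome. With an all-centromere probe, however, a hybrid would have to lose essentially every human chromosome to be missed. A hybrid that still makes HLA-ABC must retain the HLA genes, normally on chromosome 6 with its centromere, so it should still give a signal. Complete loss would also end HLA production and tend to remove the cell from the double-positive population you are measuring. Chromosome loss should thus have little effect on this percentage.

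Your design also covers the ordinary scoring errors. Singlet sorting removes most attached pairs, DAPI lets you see whether signals lie in intact nuclei, and the mouse marrow and cord blood show whether each probe hybridises efficiently and only to its own species. The sorted single-positive cells give you the background rate of apparent dual signals after the same handling.

Your fused percentage should be close to the real one, with precision set mainly by how many cells you score. Count a few hundred double-positives per mouse where yields allow, and report each animal separately. If you find no hybrids among 300 cells, for example, the 95% upper limit is roughly 1%.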